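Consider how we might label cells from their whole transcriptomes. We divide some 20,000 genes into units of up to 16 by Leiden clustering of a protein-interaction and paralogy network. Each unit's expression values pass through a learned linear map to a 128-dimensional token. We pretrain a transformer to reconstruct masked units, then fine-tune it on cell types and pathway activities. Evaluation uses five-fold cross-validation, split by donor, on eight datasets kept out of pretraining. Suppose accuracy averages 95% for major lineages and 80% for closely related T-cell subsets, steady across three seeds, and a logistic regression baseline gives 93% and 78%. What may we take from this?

My first question is whether packing genes together erases distinctions such as CD4 versus CD8A. Each token maps at most 16 values into 128 dimensions, eight times as many as are needed to preserve them all. Unlike averaging, this forces no loss of gene-level information. Training could still neglect a useful gene, but substantial blurring should leave the model behind logistic regression, especially on T-cell subsets, and it leads there too. The saving comes from shortening the sequence from 20,000 tokens to 1,250 or somewhat more.

Could the lead come from leakage? The evaluation datasets were excluded from pretraining and the folds separate donors, which closes the main routes. Both methods also drop 15 points on T-cell subsets, which I would attribute to overlapping states, sparse counts and imperfect labels.

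Then I size the gain. Lineage errors fall from 7% to 5%, roughly a 30% reduction, while subset errors fall from 22% to 20%, roughly 9%. Stability across seeds makes a lucky training run unlikely, although the paired results for each dataset would show how widely the advantage holds.

I would take this as evidence that the grouped-token model labels cells from unseen donors well and modestly outperforms a strong simple baseline, with no sign that grouping costs it accuracy relative to that baseline. Logistic regression already delivers most of the performance. The comparison doesn't isolate whether the network grouping, pretraining or transformer supplies the extra two points, and pathway activities need their own evaluation.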